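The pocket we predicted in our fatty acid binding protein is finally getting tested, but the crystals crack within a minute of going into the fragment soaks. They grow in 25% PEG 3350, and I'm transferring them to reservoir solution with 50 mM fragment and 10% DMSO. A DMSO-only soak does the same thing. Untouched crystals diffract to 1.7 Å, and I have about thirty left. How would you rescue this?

The likeliest cause is osmotic shock from the jump to 10% DMSO. Adding DMSO may also be diluting your PEG to 22.5%, or the reservoir may differ from the drop. Move one crystal into plain reservoir: if it cracks too, the transfer is at fault, so add fragments directly to the growth drop.

Otherwise, try these in order, with two crystals each:

1. Make the soak with 27 to 30% final PEG, everything else at full strength, and 2 to 5% DMSO. That gives 10 to 25 mM fragment, which is often enough with an overnight soak.
2. If you need more, step through 2, 4, 6, 8 and 10% DMSO, about five minutes each, keeping the drops covered.
3. Avoid DMSO by dissolving the fragment directly in that PEG solution, or drying the stock on a coverslip and adding the drop on top.
4. Cross-link gently by vapour diffusion from a few microlitres of 25% glutaraldehyde for about 30 minutes.

Judge each by diffraction, since even cracked pieces can give good data, and include fragment in the cryoprotectant so it doesn't wash out.

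Save a crystal for seed stock so you can fall back on co-crystallising with 5 to 10 mM fragment. If your pocket overlaps the lipid cavity, check the native map for co-purified fatty acid, which may call for delipidation.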